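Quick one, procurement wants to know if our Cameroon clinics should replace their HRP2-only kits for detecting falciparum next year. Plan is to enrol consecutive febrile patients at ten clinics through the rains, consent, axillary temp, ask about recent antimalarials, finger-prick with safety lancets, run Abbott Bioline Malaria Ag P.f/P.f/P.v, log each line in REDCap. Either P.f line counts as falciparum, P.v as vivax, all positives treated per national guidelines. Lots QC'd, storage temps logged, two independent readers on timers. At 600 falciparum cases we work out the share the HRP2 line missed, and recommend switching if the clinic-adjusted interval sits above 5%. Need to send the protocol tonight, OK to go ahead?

Your estimate rests on patients whose falciparum LDH line appears while their HRP2 line stays blank, so I need to work out what creates or hides that pattern. Parasites lacking HRP2 and HRP3 produce it, but only when there is enough LDH to see. The LDH line is generally the less sensitive one, so a low-density infection with deletions can leave both blank and vanish from your count. As a rough illustration, if HRP2 truly missed 8% of cases and LDH caught half of those, you would measure about 4% and keep the old kits.

Could the pattern appear if HRP2 missed no falciparum at all? Cameroon also has P. malariae and P. ovale, which make related LDH enzymes and no HRP2. Any cross-reaction with the falciparum LDH line, or nonspecific binding, would be logged as missed falciparum. Labs report mixed results on that cross-reaction, so I am unsure how often this kit does that, but your case definition cannot reveal it. Very high antigen levels can also occasionally suppress the HRP2 line. These distinctions matter because the usual 5% switching threshold concerns misses caused by gene deletions.

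Lingering HRP2 after cure could further pad the denominator, and treatment history will only partly identify it. Heat damage and reading errors worry me much less, given your lot checks, storage logs and timed readers. However, two readers can agree perfectly on a misleading line.

I would send it tonight with two changes, because I am confident that using the cassette as its own reference risks the wrong purchase, though I cannot say in which direction. First, collect a consented dried blood spot from everyone at the same finger-prick, including those testing negative. Second, base the decision on falciparum confirmed by species-specific quantitative PCR of those spots, with hrp2/hrp3 typing of HRP2-negative cases that have enough parasite DNA, applying your 5% rule to misses caused by deletions. Treatment can still follow the rapid test.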